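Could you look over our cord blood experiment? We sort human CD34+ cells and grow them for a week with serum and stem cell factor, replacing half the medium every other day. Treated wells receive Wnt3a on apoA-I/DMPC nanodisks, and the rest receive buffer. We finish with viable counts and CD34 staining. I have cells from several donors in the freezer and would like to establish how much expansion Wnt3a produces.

Add a third arm of empty disks before you thaw anything, because your present comparison credits Wnt3a with everything the particle does. In sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cultures, disks alone can raise both total and LSK numbers. HDL's reputation for restraining progenitors comes largely from mutant or fat-fed mice and LDL-stimulated cultures, so it cannot predict your wells.

Match the two disk arms for lipid composition, lipid and apoA-I dose, and feeding schedule. Equalize residual detergent throughout, and titrate empty disks over the whole week.

At harvest, report total viable cells and absolute CD34+ cells, calculated as the viable count times the CD34+ fraction of viable cells. For each donor, divide empty by buffer to get the carrier effect, and loaded by empty to get Wnt3a's added effect. Compare arms paired by donor.

Keep the third arm even if it leaves β-catenin unchanged, since growth can rise without that signal. The mouse evidence is thin, and human cells may respond in either direction. Your titration will show which.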